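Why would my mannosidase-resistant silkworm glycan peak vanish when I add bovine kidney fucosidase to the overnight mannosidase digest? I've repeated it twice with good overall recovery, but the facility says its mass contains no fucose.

Most likely your fucosidase carries contaminating hexosaminidase. Silkworm glycans can have terminal GlcNAc capping the mannose arms, which blocks mannosidase. Once the contaminant removes that cap, mannosidase can finish the job without any fucose being involved. Look for the missing area in an early peak, usually the core with one mannose left.

The other possibility is that the peak really is fucosylated, and the reported mass belongs to a neighbouring peak or an ion that lost fucose in the source.

To separate these, run the following overnight at 37 °C in your usual buffer, ideally on the collected peak:

- Use mannosidase with a clean, broad-specificity hexosaminidase. If the peak vanishes without fucosidase, it was capped.
- Give an afucosylated G0 standard your usual dose of fucosidase. Products about 0.5 and 1 GU earlier demonstrate contamination.
- Treat your peak with fucosidase alone and get masses before and after. A loss of 203 Da means HexNAc, whereas 146 Da means fucose. Retention alone won't reliably distinguish them.

If it is contamination, switch to a recombinant fucosidase, or reduce the dose and time until G0 survives but G0F still digests. If the results point to fucose, ask the facility to remeasure the isolated peak with gentler source conditions.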